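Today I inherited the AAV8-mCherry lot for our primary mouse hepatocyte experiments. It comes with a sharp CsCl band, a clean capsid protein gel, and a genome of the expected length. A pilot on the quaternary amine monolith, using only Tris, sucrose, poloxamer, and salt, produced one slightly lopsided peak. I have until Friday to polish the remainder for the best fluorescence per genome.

None of those checks excludes full capsids with VP1's unique end turned outward. That exposure, much more than their small excess of deamidation, sets them apart. The pilot lacked magnesium, so simply dropping its last tubes would leave most of them behind.

I will remake A with 10 mM MgCl₂, the change that matters most, plus 20 mM Tris-HCl at pH 9.0, 1% sucrose, and 0.001% poloxamer 188. For B, I will include 1 M NaCl. I have no assurance that 2 mM magnesium would work for AAV8.

After equilibrating in A, I will load vector diluted in magnesium-free A, wash with complete A, ramp to 25% B, and strip. The peak after the main full peak stays out of my pool, and everything gets neutralized at once.

Before Friday, I will check retention by reinjection, exposure by native VP1u blot, and fluorescence at several matched doses. The activity deficit is weakly supported and may not carry over to hepatocytes, so I will promise little improvement.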